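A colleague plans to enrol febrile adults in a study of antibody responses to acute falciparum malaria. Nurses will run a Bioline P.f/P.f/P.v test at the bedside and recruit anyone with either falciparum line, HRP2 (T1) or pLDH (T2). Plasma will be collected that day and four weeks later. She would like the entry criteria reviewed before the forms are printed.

On this cassette, some *Plasmodium malariae* and *P. ovale* infections show T2 and no other test line. Her criteria could therefore admit people with another species, whose results might pass for weak responses to falciparum. Demanding a dark line would not protect her, because malariae can produce one.

The main amendment is to make T2-only enrolment provisional. Record those volunteers as having malaria of unresolved species, treat them promptly with falciparum cover, and send their enrolment blood for PCR covering falciparum, vivax, malariae and ovale. Turning them away would lose the true falciparum cases that share this pattern. Any ovale result should reach the clinician, who can consider relapse prevention.

Laboratories disagree about this reaction, so she should also try her lots on about ten PCR-confirmed pure malariae or ovale samples, picked without reference to rapid test results, alongside falciparum and uninfected controls. A clear panel that small would not replace individual confirmation.

The forms can be printed once they require PCR-confirmed falciparum before a T2-only volunteer enters the analysis.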